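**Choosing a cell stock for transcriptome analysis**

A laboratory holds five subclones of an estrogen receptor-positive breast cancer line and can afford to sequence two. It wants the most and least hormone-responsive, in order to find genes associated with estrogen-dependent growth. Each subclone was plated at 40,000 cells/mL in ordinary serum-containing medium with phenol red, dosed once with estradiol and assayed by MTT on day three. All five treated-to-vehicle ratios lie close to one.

These ratios are a poor basis for selection. Cells left in the same medium accumulate secreted factors that dampen estradiol-stimulated growth, so a responsive subclone can appear indifferent. Background estrogen, at roughly 7 pM estradiol in 10% serum, should not be presumed saturating.

Repeat the ranking with the old medium removed daily. Plate each subclone at about 10,000 cells/mL. The following morning, aspirate the wells completely, a few at a time, and immediately supply warm medium premixed with 1 nM estradiol or an equal amount of solvent. Renew both treatments in this way every 24 hours. Supplying more hormone or more volume is ineffective because the conditioned medium remains.

Express each response as (treated − blank)/(vehicle − blank), using that subclone's own controls. Take an intermediate and a final reading, check that the wells remain subconfluent, and confirm the ranking by cell counts.

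Support for this procedure comes from few cell lines, and its benefit differs among subclones. Include unchanged wells for each to see whether the ranking depends on handling before committing samples to sequencing.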